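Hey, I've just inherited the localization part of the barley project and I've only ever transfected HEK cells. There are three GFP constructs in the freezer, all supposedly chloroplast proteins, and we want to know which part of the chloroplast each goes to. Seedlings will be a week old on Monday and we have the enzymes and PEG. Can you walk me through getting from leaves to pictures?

Make protoplasts and transfect on Monday, then image on Tuesday. They burst far more easily than HEK cells, so use cut tips and gentle braking.

1. Slice 20 first leaves into 0.5 mm strips with a fresh razor.
2. Digest for 3 to 4 hours in darkness in 10 mL of 1.5% cellulase R-10, 0.5% Macerozyme, 0.6 M mannitol, 10 mM MES (pH 5.7), 10 mM calcium chloride and 0.1% BSA.
3. Add an equal volume of W5 (154 mM NaCl, 125 mM calcium chloride, 5 mM KCl, 2 mM MES), filter through 70 µm mesh and spin for 3 minutes at 100 g.
4. Rest in W5 on ice for 30 minutes. Resuspend at 500,000 cells/mL in 0.6 M mannitol, 15 mM magnesium chloride and 4 mM MES.
5. Mix 200 µL cells, 20 µg plasmid in 20 µL, and 220 µL fresh 40% PEG 4000 in 0.2 M mannitol and 100 mM calcium chloride. Include free GFP and no-DNA controls.
6. After 15 minutes, dilute with 1 mL W5, spin and resuspend in fresh W5. Split between two plates and leave overnight at 22°C, one in darkness and one under growth lights, since a thylakoid membrane protein can stall in the stroma in the dark.
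7. On a confocal, excite at 488 nm, collecting GFP at 500 to 530 nm and chlorophyll at 660 to 720 nm.

A rim suggests envelope, an even fill suggests stroma, and patterning on or between the bright grana suggests thylakoids. Confirm with known markers, and favour dim cells, since overexpression creates aggregates. Light may make no difference to your proteins, but if one moves onto the chlorophyll in light while a stromal marker doesn't, go by the lit plate.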